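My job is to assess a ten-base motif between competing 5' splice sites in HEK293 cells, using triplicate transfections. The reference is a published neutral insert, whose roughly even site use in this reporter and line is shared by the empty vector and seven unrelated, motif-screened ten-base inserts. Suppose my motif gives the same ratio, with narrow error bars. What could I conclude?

I'd be reading a null result from a tie with another insert. Ties mislead when the comparator does the same thing as the test, because the shared effect cancels. Published neutral inserts can do this by carrying an intronic element that suppresses the intron-proximal site, leaving an equally strong suppressor invisible.

That would require my reference to be displaced from the true baseline. Yet it agrees with no insert at all and with seven unrelated ones, under my own conditions. They can't plausibly all share one accidental effect, and even site use leaves room for movement either way.

I'll make the ordinary comparison of distal / (distal + proximal) against this reference. A tie would mean that the motif has no detectable effect at this position in this reporter, and I'll report that.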